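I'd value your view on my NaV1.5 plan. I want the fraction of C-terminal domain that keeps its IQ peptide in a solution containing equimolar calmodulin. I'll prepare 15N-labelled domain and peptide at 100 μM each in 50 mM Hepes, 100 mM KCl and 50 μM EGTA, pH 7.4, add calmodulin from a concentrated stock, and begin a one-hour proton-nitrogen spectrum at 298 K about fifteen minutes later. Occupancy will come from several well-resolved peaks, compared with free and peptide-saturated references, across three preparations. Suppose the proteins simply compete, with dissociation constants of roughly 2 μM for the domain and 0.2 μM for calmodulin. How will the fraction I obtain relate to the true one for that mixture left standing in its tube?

The equilibrium value provides the starting point. With all three components near 100 μM, far above both dissociation constants, almost all the peptide is bound. If f is the fraction of domain occupied, then f²/(1 − f)² is approximately 0.2/2, giving f of about 0.24. Free peptide is only about 0.6 μM, and slight dilution by the calmodulin stock barely affects the partition.

The first concern is that the peptide starts on the domain and might still be transferring during acquisition. For that to matter after fifteen minutes, the complex would need a lifetime of several minutes or more. At a dissociation constant of 2 μM, this implies an association rate constant of only about 10³ M⁻¹ s⁻¹. Short peptides binding accessible sites typically manage roughly 10⁵ to 10⁷ M⁻¹ s⁻¹, giving lifetimes of about 0.05 to 5 seconds on the domain and ten times longer on calmodulin. Nothing described suggests an unusually slow conformational step, so redistribution should finish well before recording starts.

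The second concern is the conversion of peaks into populations. In fast exchange, the position between the references gives occupancy directly. In slow exchange, which is plausible for well-separated peaks at this affinity, the free and bound volumes give it, each normalised to its reference to allow for different relaxation. Exchange broadening can distort heights and, to a lesser extent, volumes, but using volumes and omitting visibly broadened peaks should limit the error to roughly a few percentage points.

The measured fraction should therefore match that in the standing tube within ordinary measurement error, with about 24% of the domain retaining its peptide. The fifteen-minute wait is sufficient, and the one-hour spectrum will report a mixture already at equilibrium.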